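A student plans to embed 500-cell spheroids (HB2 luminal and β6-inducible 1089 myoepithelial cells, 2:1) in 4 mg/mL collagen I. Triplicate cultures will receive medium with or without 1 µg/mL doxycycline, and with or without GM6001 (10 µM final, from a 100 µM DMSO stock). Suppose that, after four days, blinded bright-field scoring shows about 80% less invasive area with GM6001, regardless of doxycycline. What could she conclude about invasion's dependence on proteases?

The comparison assumes that treated and untreated cultures differ only in metalloproteinase activity. However, reaching 10 µM GM6001 from a 100 µM stock is a tenfold dilution, so the treated medium contains 10% DMSO. The cultures without inhibitor, as described, contain none.

Cells generally tolerate about 0.1% DMSO, and effects on growth and movement commonly appear around 1% during prolonged exposure. Ten percent is roughly 1.4 M, a concentration used for freezing cells. Even if equilibration with the gel halved it, four days at 37°C would be expected to arrest or kill much of the culture. That is ample to explain an 80% loss of invasive area, and a dead spheroid held in collagen can still look compact and intact in bright field.

The agreement between doxycycline conditions offers no reassurance, because solvent toxicity would suppress outgrowth whether or not β6 was induced. Nor would the error usefully cancel with a matched 10% DMSO control. Both groups would probably barely invade, leaving nothing for the inhibitor to reduce. Protease dependence is plausible in dense collagen, but the solvent would give this result with or without it.

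She could therefore conclude nothing about protease dependence from the experiment as written. She should first check whether the stock concentration is a transcription error. If it really is 100 µM, she needs a stock of about 10 mM, diluted 1:1,000, with 0.1% DMSO in every condition and a live/dead stain on day four. If the 80% reduction persists in viable spheroids, it would show that invasion largely requires GM6001-sensitive metalloproteinases, with or without β6 induction. It would not identify the enzyme or the cell type supplying it, since GM6001 inhibits many MMPs and some ADAMs.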